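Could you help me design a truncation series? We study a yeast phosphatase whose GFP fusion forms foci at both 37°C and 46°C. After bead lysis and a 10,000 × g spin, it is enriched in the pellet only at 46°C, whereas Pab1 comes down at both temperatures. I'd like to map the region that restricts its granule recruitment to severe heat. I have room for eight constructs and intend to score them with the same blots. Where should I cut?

Before cloning, test whether recruitment really is restricted. Your 37°C foci may come apart during lysis, and Pab1 pelleting does not show that the phosphatase was retained. Your screen could end up mapping stability in lysate.

1. Split unstressed, 37°C and 46°C cultures as soon as treatment ends, fixing aliquots for counting foci.
2. Harvest one half immediately. Give the other 1% formaldehyde for 1 hour in ice water, quench with 0.1 M glycine, and wash.
3. Lyse cold, clear at 2,000 × g, and pellet at 10,000 × g, spinning for 10 minutes each time. Heat the fractions in sample buffer for 20 minutes at 95°C.
4. Compare each pellet-to-supernatant ratio with that of identically processed unstressed cells. Pyk1 should remain soluble.

If enrichment at 37°C appears only with fixation, the association is probably present but labile. Score your truncations both ways, cutting at domain boundaries, to separate regions needed for recruitment from those needed for stability. Evidence for this rescue is thin, so tune fixation on the full-length protein first, and don't let a negative blot overrule visible foci.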